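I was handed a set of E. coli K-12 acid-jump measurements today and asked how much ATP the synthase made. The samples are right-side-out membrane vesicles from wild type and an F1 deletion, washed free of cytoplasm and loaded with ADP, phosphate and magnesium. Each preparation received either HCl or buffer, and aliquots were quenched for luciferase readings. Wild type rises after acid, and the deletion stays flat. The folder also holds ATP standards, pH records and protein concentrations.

These vesicles have no cytoplasm, and their ADP and phosphate were supplied during preparation. That settles how I can use the deletion.

With starved whole cells, I would distrust its flat trace. An F1 deletion can lose substrate-level ATP production too, and subtracting it would then credit the synthase with ATP that wild type made by other means. I would want an FO deletion alongside it and a glucose pulse for every strain before choosing a background.

Here, neither preparation has working glycolysis, so there is no such capacity for the mutant to have lost. Glucose would not give a meaningful positive control even in wild type. I can go ahead with the ordinary comparison.

First, I will convert luminescence to ATP with the standards, making sure that they match the final buffer of the quenched samples. I will divide by membrane protein so that unequal loading does not look like unequal activity.

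Second, I will check in the pH records that both kinds of vesicle received the same jump.

Third, I will remove starting ATP and handling effects from each preparation by calculating R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]buffer. This also takes care of any ATP carried in with the ADP.

Fourth, I will calculate R(wild type) − R(deletion) at each sampling time. Because the deletion is flat, the answer should be close to the whole corrected wild-type rise.

Last, I will plot both traces with their difference, and show the spread across whatever independent preparations are available. Repeated readings of one tube will count only once.

I will report the difference as synthase-dependent ATP formed per milligram of membrane protein under an imposed pH gradient. That claim concerns these vesicles, and it does not establish how growing cells obtain their ATP. I do not need to request more strains to finish this job.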